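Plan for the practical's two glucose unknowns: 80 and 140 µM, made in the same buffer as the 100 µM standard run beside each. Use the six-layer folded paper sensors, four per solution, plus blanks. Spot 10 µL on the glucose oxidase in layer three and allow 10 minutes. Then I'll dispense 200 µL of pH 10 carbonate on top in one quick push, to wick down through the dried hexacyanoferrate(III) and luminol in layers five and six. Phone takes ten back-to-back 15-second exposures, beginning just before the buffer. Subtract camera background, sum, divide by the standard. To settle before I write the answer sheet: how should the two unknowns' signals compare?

The 140 µM unknown should give about 1.75 times the signal of the 80 µM unknown. Relative to the standard, expect about 1.4 and 0.8 respectively, with the blanks near zero.

Each 10 µL spot delivers 0.8, 1.0 or 1.4 nmol of glucose. These concentrations are far below the Michaelis constant of glucose oxidase, which is in the tens of millimolar, so the same fraction becomes peroxide in ten minutes. With luminol and hexacyanoferrate(III) in excess, the summed light should be close to proportional to that peroxide.

Could slow wicking or dissolution push some of the glow beyond the 150-second recording? Buffer should cross a few stacked layers of paper in seconds to tens of seconds, and hexacyanoferrate(III) dissolves readily, as does luminol in alkali. Recording begins before the buffer goes on and the exposures run back to back, so the onset and main emission should be captured. More importantly, a lost tail would change the ratios only if its share depended on glucose concentration. Flow and dissolution are set by the paper, dried reagents and buffer addition, which are the same for all three solutions. Even if every device lost a fifth of its light, the ratios would still be 0.8 and 1.4. Small differences in folding or wetting will appear as scatter among the four replicates, and summing the frames makes the exact timing of the peak unimportant.

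For the answer sheet, have students average the four summed signals for each solution, subtract any residual blank, divide by the corresponding standard and multiply by 100 µM. The expected entries are 0.80 and 80 µM for the weaker unknown, and 1.40 and 140 µM for the stronger, which is 75% brighter.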